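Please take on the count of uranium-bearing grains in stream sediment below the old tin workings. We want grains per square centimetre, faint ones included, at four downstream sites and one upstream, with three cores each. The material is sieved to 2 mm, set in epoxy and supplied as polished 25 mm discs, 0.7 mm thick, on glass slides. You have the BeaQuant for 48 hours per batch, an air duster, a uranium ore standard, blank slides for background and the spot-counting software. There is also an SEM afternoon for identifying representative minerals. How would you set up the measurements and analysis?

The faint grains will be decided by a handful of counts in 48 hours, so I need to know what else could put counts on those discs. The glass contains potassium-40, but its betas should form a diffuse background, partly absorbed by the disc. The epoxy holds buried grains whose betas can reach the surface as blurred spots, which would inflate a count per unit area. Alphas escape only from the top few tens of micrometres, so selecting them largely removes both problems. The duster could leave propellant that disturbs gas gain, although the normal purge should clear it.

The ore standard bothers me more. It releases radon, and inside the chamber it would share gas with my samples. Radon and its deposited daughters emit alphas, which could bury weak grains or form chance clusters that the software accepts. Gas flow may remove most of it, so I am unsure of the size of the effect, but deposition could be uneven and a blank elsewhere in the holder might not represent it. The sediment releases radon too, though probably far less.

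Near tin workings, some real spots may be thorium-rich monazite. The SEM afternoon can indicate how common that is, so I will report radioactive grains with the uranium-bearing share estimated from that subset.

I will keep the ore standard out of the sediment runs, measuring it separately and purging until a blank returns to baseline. A clean blank only clears what it shares with the samples, so I should also ask what a resin disc brings that bare glass lacks. It has bubbles and pits. Their effect rests on limited data and had to be discovered by experiment, as nothing in the setup would predict it: at this thickness, air pockets can appear as weak hotspots that energy selection cannot reliably exclude. Their rate usually rises during the first hours and then flattens, whereas dust signals tend to die away. Plotting counts against time reveals both, because real grains stay constant.

I will therefore run the dusted discs for 48 hours, with sites mixed across batches and a blank in each, and plot every alpha spot's counts from the start of the run. Only spots with enough events to show a steady rate will count towards grains per square centimetre, with cores as replicates. Drifting or erratic spots and unresolved faint ones will be tallied separately. The SEM comes last, sampling faint and bright steady sources.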